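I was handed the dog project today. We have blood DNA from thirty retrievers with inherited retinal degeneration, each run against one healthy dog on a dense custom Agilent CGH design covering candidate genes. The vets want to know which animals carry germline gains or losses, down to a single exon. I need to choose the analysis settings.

Each probe reports relative dosage, so a lost exon will give me a few values near −1. ADM-2 also rewards length, so a broad, faint artifact can outscore it. Moving to threshold 8 might halve my real calls and barely clean the list.

I'll stay at 6, accepting two or more probes with an absolute mean log2 ratio over 0.3. Then I'll demand that a third of them, or two out of three, reach −0.8 for losses or +0.5 for gains. Shallow artifacts seldom manage that. Afterwards I'll read every dog's plots myself.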